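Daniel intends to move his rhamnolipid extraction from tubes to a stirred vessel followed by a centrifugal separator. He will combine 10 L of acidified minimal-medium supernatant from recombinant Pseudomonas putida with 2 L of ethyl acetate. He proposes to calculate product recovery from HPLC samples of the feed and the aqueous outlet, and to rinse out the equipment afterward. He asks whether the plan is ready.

Daniel needs to sample the solvent outlet too. In shaken extractions at this ratio, the water gives up nearly all its rhamnolipid, but a third to three quarters is missing from the clear solvent. He should expect a similar gap with the separator until he has measured it.

He should operate at pH 3, where less interphase forms between the liquids although losses persist, and collect that material before rinsing. He should then multiply the clear solvent's concentration by its collected volume and report recovery as that mass divided by the mass in the feed.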